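A separation along one axis merges any substances that happen to travel equally far, and the familiar one usually receives the credit.

On pulsed-field gels, a large circular plasmid remains in the well until a nuclease opens it. It may then land on a linear plasmid of similar length, so that two are counted as one until specific probes distinguish them.

In anion-exchange chromatography, unwashed glass vials contribute a peak almost exactly where arginine appears, probably from material shed by the surface. It is integrated as arginine, and dilute samples suffer the greatest proportional error.

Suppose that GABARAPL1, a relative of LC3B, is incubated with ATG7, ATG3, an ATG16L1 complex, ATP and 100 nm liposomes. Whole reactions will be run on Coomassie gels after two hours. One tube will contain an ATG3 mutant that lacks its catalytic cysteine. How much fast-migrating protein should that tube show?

None is the tempting prediction, but it assumes that only the final product runs fast. The mutant tube still supports activation by ATG7, whose intermediate could hide in the band as the opened circle does. As with dilute arginine, the distortion would be greatest where real product is scarcest, suggesting residual activity in a dead enzyme.

For LC3B, ATG7 and ATP yield a soluble AMPylated form that can co-migrate with the lipidated protein. For GABARAPL1, treat this as a suspicion of unknown size. Include a no-ATG3 tube, since withholding ATP abolishes both forms. Pellet the liposomes at roughly 180,000 × g for 30 minutes and run equal proportions of both fractions. An intermediate should stay in the supernatant and persist without ATG3. Count only the fast pellet band, divided by all GABARAPL1 recovered.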